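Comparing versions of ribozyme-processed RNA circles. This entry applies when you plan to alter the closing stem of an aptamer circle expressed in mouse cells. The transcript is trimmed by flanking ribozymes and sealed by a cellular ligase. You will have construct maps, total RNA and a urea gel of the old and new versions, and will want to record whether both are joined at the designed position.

The usual first move is to compare band heights. However, a tagged fly leucine tRNA intron circle slows after a helix extension without changing its junction. Whether ribozyme-processed circles do so isn't established, so check yours as follows.

1. Predict both circles' sequences and lengths, because added stem bases lengthen even a correctly joined circle.
2. Reverse transcribe both samples and amplify with divergent primers to capture the join. A ladder spaced by circle length supports circularity.
3. Sequence each junction and align it to its own precursor. This is the deciding step, since gained or lost bases reveal changed boundaries.
4. Test doublet bands individually, because bulk reads may represent just one. Try excision and separate sequencing first. Nicked circles and carry-over also give matching reads, so don't infer two intact circles.
5. Record an unsequenced shift as undetermined, since mobility doesn't locate the join. Map any altered junction. Where junctions and predicted lengths match, enter "shift of unknown cause, no change in joining position detected."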